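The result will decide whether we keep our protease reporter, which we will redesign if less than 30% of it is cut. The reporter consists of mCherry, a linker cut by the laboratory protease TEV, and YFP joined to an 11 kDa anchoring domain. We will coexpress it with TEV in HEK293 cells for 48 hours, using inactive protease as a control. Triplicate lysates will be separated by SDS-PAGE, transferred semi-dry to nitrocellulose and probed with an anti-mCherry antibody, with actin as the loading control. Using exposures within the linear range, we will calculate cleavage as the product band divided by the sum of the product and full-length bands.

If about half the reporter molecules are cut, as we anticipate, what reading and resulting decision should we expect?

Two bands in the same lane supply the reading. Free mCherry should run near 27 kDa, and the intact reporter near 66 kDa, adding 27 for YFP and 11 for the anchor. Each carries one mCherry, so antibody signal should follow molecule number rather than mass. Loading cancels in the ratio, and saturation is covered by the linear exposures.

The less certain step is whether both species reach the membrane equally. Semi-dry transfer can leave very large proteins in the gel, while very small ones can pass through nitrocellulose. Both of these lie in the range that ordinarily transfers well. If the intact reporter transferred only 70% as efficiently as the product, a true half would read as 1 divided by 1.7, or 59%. Conversely, the reading falls below 30% if the product gives less than 43% as much signal per molecule. Would anything in the plan reveal that? Actin, replicates and linear exposures would all look fine, since none compares the response of the two species.

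The molecular weights give no warning of so large a loss, and it took an experiment to show that it can occur. Free mCherry can be detected several times more weakly than its parent fusion, sometimes approaching tenfold. Poor transfer is suspected but untested, and the evidence is limited to one antibody pair. At a fivefold deficit, a true half would read as 0.2 divided by 1.2, or 17%.

I therefore expect a reading that may be well below 30%, wrongly calling for redesign, though I cannot be sure of the size with your antibody. Blot the same lysates with anti-GFP to detect the YFP side, and check whether the full-length band falls by about half against the inactive control. Base the decision on those two measurements.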